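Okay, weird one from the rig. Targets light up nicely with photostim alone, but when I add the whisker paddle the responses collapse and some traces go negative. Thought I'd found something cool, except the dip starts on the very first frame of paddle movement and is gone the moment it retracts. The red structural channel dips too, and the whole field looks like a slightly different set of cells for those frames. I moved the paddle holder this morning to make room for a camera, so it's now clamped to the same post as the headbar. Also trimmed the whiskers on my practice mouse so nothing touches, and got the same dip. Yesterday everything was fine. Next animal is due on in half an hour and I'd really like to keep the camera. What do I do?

Take the paddle holder off the headbar post. The actuator is almost certainly flexing it and shifting the brain out of focus, which explains the red dip, the different cells and the effect without whisker contact. The camera can stay.

For the next half hour:

- Spend ten minutes mounting the paddle on its own post, bolted to the table or on a magnetic base. If space is tight, reach in with a horizontal arm, or put the paddle back and give the camera the arm.
- Retighten the headbar clamps and check that no cables tug on the head mount.
- Run twenty paddle-only trials on the trimmed mouse, or on beads held in the headbar clamp. Red should stay flat, with the same features visible throughout.
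- Compare photostim with and without the paddle in the trimmed mouse. The responses should now match.

If a dip remains, soften the paddle's ramp, noting that this changes the stimulus. If it isn't clean by twenty minutes, restore yesterday's layout for this animal and remount the camera afterwards. Either way, recheck whisker contact before starting.

Flag all paddle trials since this morning's move for exclusion. Ordinary motion correction cannot recover cells that left the plane, and the stimulation spots probably missed them too.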